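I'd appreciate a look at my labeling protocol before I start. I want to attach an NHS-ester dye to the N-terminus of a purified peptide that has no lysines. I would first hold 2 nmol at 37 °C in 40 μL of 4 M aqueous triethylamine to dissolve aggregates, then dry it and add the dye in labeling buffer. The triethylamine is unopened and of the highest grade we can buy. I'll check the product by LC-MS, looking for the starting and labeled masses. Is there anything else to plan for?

Plan to look for a third mass, 26.016 Da above the starting peptide. Molar triethylamine, even newly bought, contains trace acetaldehyde that condenses at the N-terminal end. The adduct survives drying and acidic LC-MS. Because it sits where your dye must attach, it could lower your yield, and checking only two masses would hide it.

Before using any dye, treat one portion as planned and another with a non-amine base, such as dilute sodium hydroxide, at the same pH. Desalt as needed and search both for the shift. If it appears in both, look for another aldehyde source. If it is absent or negligible, keep your protocol, and recheck when the bottle changes or ages.

Aldehyde can be scavenged with n-propylamine, but don't do that here. The recipe uses about 6,000 times as much primary amine as peptide, and any carried over would compete for your NHS ester.

If the adduct matters, try the non-amine base, adjust to your labeling pH, and confirm that the adduct is gone before adding the dye.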